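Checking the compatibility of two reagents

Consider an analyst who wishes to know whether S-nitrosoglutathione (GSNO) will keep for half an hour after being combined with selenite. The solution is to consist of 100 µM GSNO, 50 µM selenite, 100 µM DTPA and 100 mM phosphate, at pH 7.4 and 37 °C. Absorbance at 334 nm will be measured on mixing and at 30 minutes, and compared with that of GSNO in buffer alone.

Absorbance at 334 nm tracks GSNO only so long as other absorbing species do not build up. That condition fails when cysteine is present with about 10 µM or more selenite. The signal then declines as GSNO decomposes and increases as secondary products form, so a late measurement understates the loss, even when A500 is subtracted. Such mixtures call for a time course, with extent measured at 0.5–3 µM selenite.

The analyst's solution has selenite in the higher range, but it contains no reduced thiol. The spectrum of GSNO with selenite alone stays stable over this period, and there is no hidden fall and recovery for the two readings to miss. Neither a lower dose nor repeated scanning is needed.

The ordinary calculation therefore applies. After zeroing on buffer, divide the 30-minute absorbance by the initial absorbance to obtain the fraction remaining, and compare it with the same ratio for GSNO alone. The analyst should use the 30-minute endpoint as planned and take an unchanged reading to mean that the GSNO has kept.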